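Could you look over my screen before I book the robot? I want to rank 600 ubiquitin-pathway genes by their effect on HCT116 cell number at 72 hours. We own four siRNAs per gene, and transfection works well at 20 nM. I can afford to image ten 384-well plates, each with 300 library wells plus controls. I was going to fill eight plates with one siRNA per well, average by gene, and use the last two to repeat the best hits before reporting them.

A list made that way could present off-target hits as confirmed genes. Each sequence has its own bias, which returns whenever you repeat it. You would also spend eight plates on a ranking that two plates of pools may deliver just as reproducibly, perhaps because mixing dilutes each sequence's side effects while all four attack the intended transcript.

Here is how I would use your ten plates.

1. Mix each gene's four siRNAs at 5 nM apiece, keeping your 20 nM total.
2. Screen the pools in two independent transfections, which takes four plates. Plot one run against the other to catch failures. If they agree well, skip a third.
3. Convert counts to y = log2(count + 1). On each plate, calculate z = (y − median)/(1.4826 × MAD), taking the median and the median absolute deviation (MAD) of y over the library wells. This assumes most genes do little, so look at the distribution and spread related genes across plates.
4. Average each gene's two z values and sort them. The most negative scores mark the greatest loss of cells.
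5. Test your top 50 genes with four new sequences each, individually and in duplicate, using 400 wells. Judge these against non-targeting controls, and trust genes that several sequences support.

Pooling has narrow support and other labs report mixed results, so use the remaining 1,400 wells to check it in HCT116. For 100 randomly chosen genes, run your four singles in duplicate, along with three independent siRNAs from another vendor, also in duplicate. Average that vendor's scores by gene as a reference, and correlate both your pool scores and your single-siRNA means with it. Expect low correlations. Bootstrap over genes to put an interval on the difference, and stay with pools unless singles are clearly ahead.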